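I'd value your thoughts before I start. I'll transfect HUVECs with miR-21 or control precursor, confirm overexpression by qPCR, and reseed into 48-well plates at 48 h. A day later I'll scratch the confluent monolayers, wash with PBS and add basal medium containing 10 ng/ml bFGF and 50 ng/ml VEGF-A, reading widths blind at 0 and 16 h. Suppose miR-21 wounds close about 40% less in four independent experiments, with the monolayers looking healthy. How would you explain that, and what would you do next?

I'd take that to mean that miR-21 overexpression slows endothelial migration, probably by repressing something the cells need to organise their actin and adhesions.

Could the miR-21 cells simply be dividing less? Well, HUVECs take roughly a day or more to double even in full medium. Yours start out contact-inhibited and get only 16 hours in basal medium. Even with bFGF and VEGF, they would spend most of that time re-entering the cycle, so few would have divided when you measure. Stopping those divisions altogether wouldn't plausibly cost you 40% of the closure. With healthy, confluent monolayers and a matched control precursor, I'm comfortable calling it migration.

Next I'd see whether a miR-21 inhibitor speeds closure, which would implicate the endogenous microRNA. Then I'd go after the target. RhoB is a good candidate, so I'd measure its mRNA and protein, test a 3′UTR reporter with and without the seed site mutated, and stain for stress fibres and focal adhesions. Restoring closure with RhoB lacking its 3′UTR would tie it together.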